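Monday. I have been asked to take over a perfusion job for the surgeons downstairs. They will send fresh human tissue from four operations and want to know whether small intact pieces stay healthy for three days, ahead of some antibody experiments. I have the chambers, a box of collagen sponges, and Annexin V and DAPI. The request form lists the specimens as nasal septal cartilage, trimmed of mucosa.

My first decision is how to hold the pieces, and that depends on whether flow can carry off the cells I care about. If the surgeons were sending tonsils, it could. Lymphocytes slip out of lymphoid tissue in a sponge sandwich, viability drops, and I would embed in 0.5% agarose to limit that.

But the form says cartilage with the mucosa removed. Chondrocytes sit enclosed in their own matrix, so I have no loose population to keep in. Nor do I have grounds to think agarose would help this tissue. I will use the sponges.

Here is what I need to do for each donor.

First, I will cut cubes of about 3 mm, as thickness allows, keeping them wet throughout. I will process a few immediately, because without a fresh value I cannot tell surgical damage from decline in culture.

Next, I will place four cubes between sponges, seat the sandwich between the adaptors, add our cartilage medium, and start the normal pump program. Volume and flow must stay the same for all four donors.

On day three, I will digest two cubes with collagenase and stain with Annexin V and DAPI. Cartilage takes a long digestion, which can itself harm cells, so I must treat fresh and cultured pieces identically.

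I will section the other two and compare their centers with their edges. Some death along a cut surface would be unsurprising, whereas a dead center would make me question the nutrient supply.

Finally, I will divide each day-three live fraction by that donor's fresh live fraction. The surgeons will get all four ratios alongside the images. If the ratios are near one and the sections agree, they can begin the antibody work with this same setup.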